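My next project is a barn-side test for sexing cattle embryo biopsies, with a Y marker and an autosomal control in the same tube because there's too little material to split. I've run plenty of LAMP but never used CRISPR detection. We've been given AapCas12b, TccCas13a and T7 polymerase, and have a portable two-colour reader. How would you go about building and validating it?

I'd detect a male-specific Y repeat with Cas12b (FAM DNA reporter) and the autosomal control with Cas13a (Cy5 mixed-base RNA reporter, if your reader allows). Keep them that way round, because in some setups activated AapCas12b also cuts the RNA reporter, which would make females look male if swapped. Check that your T7 is thermostable, since you'll run near 56 °C.

- Put a T7 promoter in one control inner primer. Keep guides off primer sequences, with a T-rich PAM for Cas12b.
- Test each assay separately with about 50 nM Cas-guide complex and 250 nM reporter, then combine and check crosstalk with synthetic Y target alone. If Cy5 rises, judge the control on female DNA only.
- Limit control primers until Y is reliable at 6 pg of male DNA, roughly one cell.
- Heat-lyse biopsies in the reaction tube, then validate blind on 50 or more per sex against PCR of the remaining embryo.

Call any FAM positive male, Cy5 alone female and no signal invalid. Include biopsy-medium blanks, and never open finished tubes.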